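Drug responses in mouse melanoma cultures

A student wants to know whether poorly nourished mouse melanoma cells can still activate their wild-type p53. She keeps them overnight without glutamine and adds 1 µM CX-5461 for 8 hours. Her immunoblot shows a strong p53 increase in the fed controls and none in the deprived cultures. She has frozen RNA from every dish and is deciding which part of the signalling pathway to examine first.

She should first establish whether there was any signal to transmit. Without glutamine, 1 µM CX-5461 can fail even to lower pre-rRNA. Cells in this state still make uL5 and uL18, the proteins that inhibit MDM2, so a flat p53 band is poor evidence that their supply has failed.

The frozen RNA can be assayed by RT-qPCR against the mouse 5′ external transcribed spacer. She should then precondition new cultures for about 16 hours with or without 4 mM glutamine and give each set vehicle, 1 µM and 10 µM drug for 8 hours, with intermediate doses if possible. Each pre-rRNA and p53 value is divided by the vehicle value from the same medium. The working dose is the lowest that both lowers pre-rRNA and raises p53. A downstream block becomes worth pursuing when pre-rRNA falls alone.

About 10 µM can restore both responses, but that evidence comes from colorectal cultures, so her own titration must decide. Because CX-5461 also targets topoisomerase II, she should check γH2AX and dependence on uL5/uL18 before attributing any rescue to nucleolar stress.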